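A microbiologist would naturally assume that cells lacking ATP synthase's catalytic part make a perfect blank for that enzyme. Starved *Zymomonas* cells with this deletion indeed show no ATP rise after an acid pulse. Yet they also respond poorly to glucose, which needs no synthase, and the reason is unknown.

The general difficulty is that functions are interdependent. Disable one and others may falter, with the whole deficit charged to the first.

**Exercise**

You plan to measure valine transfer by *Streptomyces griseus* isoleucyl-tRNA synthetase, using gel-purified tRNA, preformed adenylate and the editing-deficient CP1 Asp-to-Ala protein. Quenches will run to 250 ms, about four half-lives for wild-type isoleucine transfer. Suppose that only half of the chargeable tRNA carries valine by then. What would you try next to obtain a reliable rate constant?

**Solution**

This plan also treats a mutant as normal in all but one respect, when damage can spread to other functions. The substitution matches the deletion, editing matches the synthase, and transfer matches the ATP production presumed intact. Overlooking that would lead you to call valine a poor substrate.

Extend the time course. In this orthologue, unlike that of *E. coli*, the remote editing substitution slows transfer to roughly a third, by an unexplained route. Quench at 60, 120, 230, 460 and 900 ms, add an endpoint at 2.5 s, and fit an exponential. Then run your equivalent of the glucose control, isoleucine transfer by the same mutant. Unlike the bacterial blank, the impaired enzyme remains usable, provided that you compare valine against this rate.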